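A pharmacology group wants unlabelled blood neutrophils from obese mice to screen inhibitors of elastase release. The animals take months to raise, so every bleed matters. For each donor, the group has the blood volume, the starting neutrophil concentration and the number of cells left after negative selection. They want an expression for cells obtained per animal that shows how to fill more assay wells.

A quick calculation would treat the fraction recovered as fixed and conclude that only more blood or mobilized cells can help. To see what this misses, follow the cells through the kit.

A volume V at concentration C contains VC neutrophils. Some fraction f carries bound platelets, as is common in mice. Let free cells be recovered with probability r, and platelet-bearing cells with probability s, which is lower, probably because selection discards aggregates. The harvest is then N = VC[(1 − f)r + fs].

Mobilization raises C but alters the population. Slow centrifugation removes loose platelets and leaves f unchanged. Removing platelets in the living donor pushes f towards zero, so N approaches VCr.

To do this under an approved protocol, administer anti-GPIbα at about 2 µg/g intravenously, several hours to a day before collection, and require a fall of over 90% in CD41-counted platelets. A gain of twofold or more is plausible but weakly supported, and little is expected if f is already small. Compare N/(VC) with isotype-treated obese donors, and proceed if it rises without changing activation markers or elastase release.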